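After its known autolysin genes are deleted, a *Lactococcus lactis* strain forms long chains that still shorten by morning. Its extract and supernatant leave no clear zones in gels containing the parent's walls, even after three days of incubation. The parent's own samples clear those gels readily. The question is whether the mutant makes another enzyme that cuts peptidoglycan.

Clearing requires fragments to escape, and a fragment escapes only after all its attachments are severed. Fewer cross-links should therefore let weaker enzymes produce bands. Recognition must also survive, which favours keeping the same strain background. It follows that the gel should contain autoclaved cells of a verified, poorly cross-linked mutant of this lactococcus. Wall polymers may either assist or obstruct an enzyme, so cast stripped and unstripped cells separately. Direct evidence for this reasoning is slim, so compare parental cells processed alike, and never treat an empty lane as proof of absence.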